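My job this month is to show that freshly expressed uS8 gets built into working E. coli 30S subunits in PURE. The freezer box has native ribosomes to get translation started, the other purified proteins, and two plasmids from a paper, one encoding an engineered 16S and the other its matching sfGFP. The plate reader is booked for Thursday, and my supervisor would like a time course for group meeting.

Rushing could leave me presenting native translation as assembly. Orthogonal Shine–Dalgarno (SD) sites behave inconsistently across labs, leaking anywhere from undetectably to about 10%. So I'll first give native ribosomes alone this sfGFP and a normal-SD version in separate wells, and take the output ratio.

Should it leak, I could swap in complements of both the standard strong SD and the native anti-SD. That can sharpen discrimination and leave only background, roughly 2%, though I'd measure again. I just need native ribosomes to ignore sfGFP, whatever else the new subunits translate.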